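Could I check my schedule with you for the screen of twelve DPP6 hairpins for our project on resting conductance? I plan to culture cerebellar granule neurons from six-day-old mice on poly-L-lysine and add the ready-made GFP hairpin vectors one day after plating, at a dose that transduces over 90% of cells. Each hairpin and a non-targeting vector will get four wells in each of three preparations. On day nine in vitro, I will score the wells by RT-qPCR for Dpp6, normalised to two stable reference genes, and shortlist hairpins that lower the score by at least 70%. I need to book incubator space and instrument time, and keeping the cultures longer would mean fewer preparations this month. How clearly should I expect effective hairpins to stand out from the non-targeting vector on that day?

The separation on day nine depends first on whether there is enough Dpp6 message to lose. Granule neurons express it strongly as part of their A-type potassium channels, and although expression rises as they mature, nine days in culture should put the controls well within the range of RT-qPCR.

Could a good hairpin still be too early to see? Eight days is normally ample for vector expression and mRNA depletion. Lingering DPP6 protein could delay a change in conductance, but it cannot hide a fall in the transcript you are measuring.

Untransduced cells will dilute the effect, though your dose limits this. At 90% transduction, a hairpin removing 85% of the message leaves 0.10 + (0.90 × 0.15) = 0.235 of control, which passes your cutoff. Glia should contribute little in these neuron-rich cultures.

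An ineffective hairpin might instead look good by harming the cells. However, the non-targeting vector accounts for the general burden of transduction, and two stable reference genes correct for simple cell loss. Toxicity peculiar to one hairpin remains possible, but would have to lower Dpp6 far more than both references to earn a place on the shortlist.

That leaves noise. A 70% reduction corresponds to log2(1/0.30), or about 1.7 cycles, whereas normalised replicate wells usually differ by a few tenths of a cycle. Four wells in each of three preparations should resolve that comfortably, although hairpins close to the cutoff may be hard to rank.

I would book day nine as planned. Expect effective hairpins to stand out clearly, at roughly 15 to 30% of the non-targeting level. I am confident about the timing, though I cannot predict how many of the twelve will pass, and I see no reason to give up preparations for longer cultures.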